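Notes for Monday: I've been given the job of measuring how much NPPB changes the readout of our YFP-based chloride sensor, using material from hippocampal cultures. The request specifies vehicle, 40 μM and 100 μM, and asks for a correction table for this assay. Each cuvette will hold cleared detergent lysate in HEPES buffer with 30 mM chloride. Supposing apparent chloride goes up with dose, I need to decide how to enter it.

The usual approach is to call the shift drug interference and subtract it, and its flaw is that in living cells it can subtract real chloride. NPPB raises the sensor baseline in intact cultured hippocampal neurons, and the rise goes away in low external chloride. That rests on a few cells in which pH wasn't tracked, but with intact neurons I would certainly do the low-chloride repeat before dismissing anything.

My samples, though, are cleared detergent lysate. The sensor is dissolved in the same solution as the chloride, with no enclosed compartment to fill. Depolarization can't drive entry without a membrane, and impaired extrusion can't cause accumulation without an inside and an outside. Under either explanation, a real rise needs a cell. Each cuvette will still contain 30 mM chloride after I add the drug, so an apparent increase is an effect on the measurement. The ordinary correction is right.

Here is the procedure.

1. I'll divide one pool of lysate among replicate cuvettes, so that all start with the same amount of sensor.

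2. I'll prepare the additions in assay buffer, with equal volumes and equal solvent for vehicle, 40 μM and 100 μM NPPB.

3. I'll read each cuvette at our standard settings, make the addition, mix, and read it again once it is steady.

4. I'll subtract the usual buffer blank and calculate the change in the sensor readout for each cuvette.

5. I'll subtract the mean vehicle change from the mean change at each dose, which takes care of dilution and solvent.

6. I'll tabulate those differences with the spread among replicates.

If apparent chloride increases with dose, it goes into the table as NPPB interference, and I'll subtract the matching value from the lysate readings at each concentration.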